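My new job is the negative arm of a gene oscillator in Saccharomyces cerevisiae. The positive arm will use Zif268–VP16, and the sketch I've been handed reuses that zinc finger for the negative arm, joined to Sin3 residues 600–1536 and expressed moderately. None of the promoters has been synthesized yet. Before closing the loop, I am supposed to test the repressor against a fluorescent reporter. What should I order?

I shouldn't copy the zinc finger across. Zif268 is tolerated with VP16, but with this Sin3 fragment it can stunt growth so badly that I'd have nothing to pick after a week. The likeliest explanation is that it also represses genes the cell needs, at sites I never intended. TetR fusions form normal colonies, and Tup1 represses more completely than the Sin3 fragment. I'll leave the positive arm alone, order TetR–Tup1 and a target promoter with four tet operators, and check repression cell by cell before closing the loop.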